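# Measuring sound-evoked depression at the mouse calyx of Held

In young adult C57BL/6J mice under ketamine-xylazine, calyx of Held synapses depress more during sound when their spontaneous firing is slow. Wild-type cells below 20 Hz lose about 40% of their baseline strength, versus about 30% across all cells.

F1 129S2 × C57BL/6J hybrids may look preferable because C57BL/6J mice lose high-frequency hearing with age, but young C57BL/6J adults can still hear normally at 32 kHz. Hybrid cells fire spontaneously about twice as fast, near 60 Hz, and show very little sound-evoked synaptic depression, leaving too little to measure recovery from.

Fast firing may depress synapses before the sound starts, but this has not been shown to cause the difference. These synapses might instead resist depression intrinsically, in which case choosing quiet cells selects one kind of synapse. Judge a strain by its measured depression as well as its firing rate.

1. Use C57BL/6J rather than this hybrid. A workable preparation is mice aged 30–60 days under intraperitoneal ketamine-xylazine (65 and 10 mg/kg), with hearing confirmed by auditory brainstem responses.
2. Record principal neurons juxtacellularly and measure each cell's spontaneous rate. Plan for only about half of wild-type cells to fire below 20 Hz.
3. Drive sustained firing. One workable 4 s sweep has 200 ms of silence, then two 400 ms noise bursts (2–40 kHz, 80 dB SPL) separated by 40, 80, 160, 320, 640 or 1280 ms, then silence. Expect steady firing near 150 Hz.
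4. Measure strength. The extracellular EPSP's maximum rate of rise is usable even when its peak merges with the spike. Divide the mean over the first burst's last 50 ms by the pre-sound baseline. Fit recovery with one exponential, expecting a wild-type time constant averaging roughly 200–250 ms.
5. Compare genotypes separately below and above 20 Hz, because pooling can roughly halve a difference. Quiet cells do not depress strongly in every genotype: Ube3a E113X mutants lose only about 20% regardless of rate.

Whether this pattern holds in other strains, at other ages or in awake mice is not established.

First, plot relative strength against spontaneous rate in a few wild-type mice. If quiet cells are common and retain about 60% of baseline strength, keep your strain. If nearly all cells are fast and barely depress, try C57BL/6J. If quiet cells also barely depress, check hearing and evoked rates, then consider an intrinsic difference. Without a pilot, use young C57BL/6J.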